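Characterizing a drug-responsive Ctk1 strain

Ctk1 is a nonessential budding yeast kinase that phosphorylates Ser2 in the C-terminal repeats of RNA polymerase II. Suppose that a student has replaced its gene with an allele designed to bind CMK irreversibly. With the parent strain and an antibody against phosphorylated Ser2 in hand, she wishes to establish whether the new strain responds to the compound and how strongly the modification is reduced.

Assess growth on solid medium, and collect liquid samples for blotting 15 minutes after treatment. For growth, spot threefold dilutions of both strains on YPD agar with 10 µM CMK and on a DMSO control. Since Ctk1 is dispensable, expect smaller colonies, most clearly at 16°C. For the blot, a single 20 µM dose suffices, though it may leave some signal.

A longer incubation might seem more thorough, but it understates the effect. In liquid, phosphorylation is at least partly restored within 60–90 minutes, about one cell cycle. One untested explanation is that cells make fresh kinase while the free drug runs down. The procedure works whatever the cause.

Experience varies among laboratories, so the student should compare her two strains in liquid as well as on agar, and blot both at 0, 15, 60 and 90 minutes at her usual density. If no specific decrease appears, she should examine the allele, stock and antibody. A lasting decrease permits later sampling, while a temporary one means she should report the 15-minute value.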